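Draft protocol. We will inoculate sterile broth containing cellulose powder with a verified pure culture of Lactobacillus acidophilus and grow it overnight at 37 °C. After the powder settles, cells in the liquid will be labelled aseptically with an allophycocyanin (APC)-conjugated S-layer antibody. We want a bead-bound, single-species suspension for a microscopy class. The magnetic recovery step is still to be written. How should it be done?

Comments. A magnet collects whatever is attached to the labelled object, so a captured fraction can hold more than was selected. In communities, other species adhere to this bacterium and get passed off as target. That requires another species to be present. Your sterile broth receives a pure culture, so any bacterial neighbour is also L. acidophilus, and standard capture will do.

1. Wash the labelled cells and resuspend in 100 µL of bead-binding buffer.
2. Add 10 µL of anti-APC particles for 15 minutes at 4 °C.
3. Wash, load a conditioned column in the magnet, and rinse three times.
4. Elute in 500 µL away from the magnet.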